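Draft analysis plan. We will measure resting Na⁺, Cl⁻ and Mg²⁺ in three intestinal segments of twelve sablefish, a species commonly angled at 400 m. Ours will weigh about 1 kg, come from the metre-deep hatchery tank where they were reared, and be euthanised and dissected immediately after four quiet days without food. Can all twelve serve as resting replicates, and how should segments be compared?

Comments. Immediate dissection records whatever collection has done to a specimen, and dragging one through liquid can flood its open cavities. In fish reeled from depth, seawater probably enters the anterior intestine, adding NaCl, diluting Mg²⁺ and imitating absorption, so resting values require recovery at habitat temperature. That process needs a forced ascent, however, and these fish come from a shallow tank. They have no haul to recover from, so proceed as drafted.

1. Count all twelve as resting replicates.
2. Collect the segments separately, remove solids and process them identically.
3. Test the effect of segment on each ion, with fish as a random effect.
4. Report any gradient as the resting profile of this stock.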